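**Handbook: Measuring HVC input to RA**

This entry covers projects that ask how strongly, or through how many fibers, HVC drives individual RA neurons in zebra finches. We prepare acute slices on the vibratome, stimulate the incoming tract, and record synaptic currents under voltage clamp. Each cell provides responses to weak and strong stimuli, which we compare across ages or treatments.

1. Bisect the brain and glue each medial face to a 26° wedge, dorsal edge downhill. Straight parasagittal cuts can sever connecting axons even though both nuclei are similarly lateral.
2. Cut at 300 µm and keep the slice with the most RA (over 600 µm across) and incoming fibers, since only continuous axons contribute.
3. Stimulate about 1 mm dorsal to RA. Hold at −70 mV and block fast inhibition to isolate excitation.
4. Average successes at 25–75% failures to estimate single-fiber size. Confirm saturation by tripling the stimulus without further gain.
5. Before each project, compare wedge-mounted and flat hemispheres, because the angle has little formal support. Higher maxima with similar single-fiber sizes mean more inputs survived. Otherwise, recheck the wedge's direction and vary its slope.
6. Fix the geometry for all groups, because uneven axon loss resembles pruning.
7. Divide each maximum by the age-matched mean single-fiber current, and check against the inverse mean within-cell ratio of single-fiber to maximal current. Report lower bounds that assume linear summation, since some axons are always lost.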